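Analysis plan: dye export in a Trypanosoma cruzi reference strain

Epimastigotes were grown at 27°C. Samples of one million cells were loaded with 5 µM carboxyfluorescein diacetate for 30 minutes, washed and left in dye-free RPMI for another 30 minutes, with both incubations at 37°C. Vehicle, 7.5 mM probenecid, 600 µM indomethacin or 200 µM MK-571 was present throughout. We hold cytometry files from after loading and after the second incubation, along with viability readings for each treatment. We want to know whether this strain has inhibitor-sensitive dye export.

We will use the standard comparison of each treatment with its vehicle control. That comparison can give a false negative when epimastigotes are assayed only at their growth temperature of 27°C, probably because control cells export dye too slowly to separate from inhibited cells. Our loading and efflux both took place at 37°C, with suitable doses, so the concern does not apply and the files can be analyzed as they stand.

1. Review the viability readings first. Flag any treatment that damaged the cells, since fluorescence changes in injured parasites cannot be assigned to transport.
2. Select single parasites by light scatter, applying the same rules to every file.
3. Within each experiment, place the dye-retaining gate at the 95th percentile of the matched vehicle control after efflux.
4. Subtract the control's positive percentage, about 5% by construction, from the positive percentage of each treated sample.
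5. Calculate the inhibition index by dividing treated median fluorescence by control median fluorescence. A value above one means that treated cells held extra dye.
6. Calculate each sample's efflux index by dividing its median after loading by its median after efflux. Blocked export should bring this value closer to one than it is in the control.
7. Compare treated and control samples taken straight after loading. If a treatment raises starting brightness but leaves the efflux index unchanged, consider altered loading as the explanation.
8. Report all three measures for each independent culture, with their spread and the assay temperature.

We will conclude that export is inhibitor-sensitive if viable treated cells retain more dye and have a lower efflux index than their controls. A response to MK-571, the most ABCC-selective of these compounds, would support ABCC-like activity without identifying the protein. Our question is whether the activity is present, so no additional incubations are needed to answer it.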